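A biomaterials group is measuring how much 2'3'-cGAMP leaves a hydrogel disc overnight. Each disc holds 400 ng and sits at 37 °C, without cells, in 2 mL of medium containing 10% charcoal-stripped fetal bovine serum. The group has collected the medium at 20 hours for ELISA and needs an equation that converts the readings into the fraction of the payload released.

The amount measured equals the amount released minus the amount destroyed. For concentration C, volume V, payload M and destroyed mass D, the fraction released is therefore (CV + D)/M.

Experience with ordinary serum suggests a large D. However, charcoal-stripped serum can lack cGAMP-hydrolyzing activity, although stripping targets small molecules. With no cells supplying ENPP1, expect D to be near zero, giving **fraction released ≈ CV/M**. Correcting for assumed decay would inflate the answer.

The evidence covers one commercial product, so confirm that a known spike survives overnight in your medium.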